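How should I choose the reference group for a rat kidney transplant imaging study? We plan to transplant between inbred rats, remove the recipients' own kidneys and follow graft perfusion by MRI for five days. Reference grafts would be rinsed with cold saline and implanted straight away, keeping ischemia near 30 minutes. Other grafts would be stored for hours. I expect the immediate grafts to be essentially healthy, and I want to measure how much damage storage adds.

Don't assume that the immediate grafts will be healthy. In young male F344 rats with one kidney, flushed in place, cold saline with 30 minutes of ischemia causes worse and longer-lasting injury than clamping alone. The added vessel surgery may contribute. An injured reference could make your storage damage look smaller than it is.

Transplantation goes beyond the setting where this is known, and results differ between labs, so check it in your own model.

1. Start with histidine-tryptophan-ketoglutarate (HTK) solution at 4 °C. In kidneys flushed in place, it gives lower urea than saline over the first three days. Keep the stored grafts cold, because warm injury becomes severe with longer ischemia.
2. In one experiment, compare immediate grafts given cold HTK, cold saline or no flush, with identical vessel surgery. The unflushed group separates the flush from the operation, and you cannot assume HTK will beat it.
3. Add sham and clamp-only rats, each left with one kidney. Match ischemia time across the brief-ischemia groups and pressure across all flushes.
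4. Estimate the day 1 urea difference, d, and standard deviation, s, from a pilot. Use about 16(s/d)² + 1 recipients per group, plus losses, for 80% power at a two-sided α of 0.05.
5. Alongside MRI, measure urea and creatinine at baseline and on days 1, 3 and 5. Score tubular necrosis blind in subsets on days 3 and 5.
6. Verify that shams remain normal and clamp-only rats are recovering by day 3. If all three immediate graft groups do worse than clamping, examine the surgery.
7. Retain saline only if it performs as well as both HTK and no flush, with narrow confidence intervals.

Plan on cold HTK for both immediate and stored grafts, and report the reference group's own injury alongside the storage effect.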